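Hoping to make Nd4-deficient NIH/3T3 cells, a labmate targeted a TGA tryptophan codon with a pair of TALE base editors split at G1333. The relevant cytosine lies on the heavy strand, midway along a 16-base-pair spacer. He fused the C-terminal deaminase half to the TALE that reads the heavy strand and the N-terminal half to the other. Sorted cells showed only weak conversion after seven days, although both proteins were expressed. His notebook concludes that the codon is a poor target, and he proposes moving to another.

He should swap the halves before abandoning this codon. G1333 editors tend to favour a central cytosine on the strand opposite the one read by the TALE carrying the C-terminal half. His heavy-strand target therefore needs G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. The rule rests on limited mouse data, so he should sequence both arrangements side by side.

If the better pair also edits elsewhere, a 3′ hammerhead ribozyme, T2A linkage of the monomers, or both can lower expression and bring that editing to about background. He should then recheck the target.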